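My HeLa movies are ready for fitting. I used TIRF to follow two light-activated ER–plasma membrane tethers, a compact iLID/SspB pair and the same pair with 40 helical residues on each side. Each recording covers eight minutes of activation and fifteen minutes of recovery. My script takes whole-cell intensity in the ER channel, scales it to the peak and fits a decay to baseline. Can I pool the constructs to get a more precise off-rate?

Keep them separate, because spacer length changes the kinetics. Your helices add about 12 nm, at 0.15 nm per residue. Expect that version to rise earlier, form broad islands, decay later and finish higher, even after scaling. The compact pair should clear first, although local concentration might suggest otherwise. A fit forced to baseline would confuse slow decay with incomplete recovery.

Change the readout too, since TIRF brightness depends on gap width. In the plasma membrane partner's channel, apply top-hat filtering and Otsu thresholding, discard intracellular puncta present before activation, and calculate contact area fraction. Compare cells with similar expression and identical illumination.

Describe the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the fall with A(t) = P + (A_peak − P)exp(−k_off·t), treating P as a fitted plateau. Give each construct its own half-times, ln2/k, and residual, (P − A₀)/(A_peak − A₀).

Fifteen minutes probably will not pin down P, because even compact tethers can take several minutes to fall halfway. Collect longer recoveries at non-activating wavelengths, and state the observation window beside each residual.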